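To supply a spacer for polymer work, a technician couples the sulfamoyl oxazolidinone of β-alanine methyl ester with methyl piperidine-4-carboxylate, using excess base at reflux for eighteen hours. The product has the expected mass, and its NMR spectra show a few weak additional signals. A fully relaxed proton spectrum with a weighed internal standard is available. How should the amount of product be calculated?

The usual first move is to integrate against the standard, and here that is correct. Hot base threatens stereocentres bearing acidic hydrogens. If two invert independently with probabilities p and q, exactly one flips with probability p(1−q) + q(1−p), producing a diastereomer. Neither partner here has a stereocentre, so no such contribution exists.

Each integral is proportional to moles times contributing protons. Therefore, divide a clean product integral by its proton count, divide by the standard's integral per proton, and multiply by the standard's moles. Purify normally and keep the route.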